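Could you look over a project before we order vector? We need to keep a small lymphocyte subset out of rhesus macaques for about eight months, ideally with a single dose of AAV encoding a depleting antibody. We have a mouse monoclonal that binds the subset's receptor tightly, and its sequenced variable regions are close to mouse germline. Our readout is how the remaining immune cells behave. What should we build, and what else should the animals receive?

The usual plan is to graft the binding loops onto primate frameworks or add immunosuppression, because vectored HIV antibodies are often lost to anti-drug antibodies (ADA). However, those antibodies carry unusually heavy somatic mutation, which correlates with ADA, so they can greatly overstate your risk. Grafting could cost affinity, and the drugs would disturb your readout.

Pilot a simple chimera first. Fuse your unchanged mouse variable domains to rhesus constant regions, using IgG1 with the half-life-extending LS substitutions and a C-terminal heavy-chain tag. Put three miR-142 target sites in the 3′ untranslated region to limit expression in antigen-presenting cells. After confirming binding, give AAV9-seronegative animals 3 × 10^12 genome copies/kg of AAV9 across six intramuscular sites, without immunosuppression.

Follow serum antibody, ADA and target counts, staining for the tag to expose coated survivors. A small ADA rise near peak expression is expected. Consider escalating if ADA climbs while antibody collapses and targets return. Depletion can last your eight months, but experience with this design is narrow, so run the pilot that long.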